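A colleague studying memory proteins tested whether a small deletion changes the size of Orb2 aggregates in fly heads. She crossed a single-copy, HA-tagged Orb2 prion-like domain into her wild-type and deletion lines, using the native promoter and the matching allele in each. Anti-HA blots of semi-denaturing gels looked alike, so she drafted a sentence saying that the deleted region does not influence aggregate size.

Both lines express an isolated prion-like domain alongside the whole protein. With yeast Sup35, such a fragment can abolish a mutation's size effect despite equally careful matching. Whether Orb2 behaves this way needs checking.

She should first compare lines lacking the transgene, using an Orb2 antibody at matched protein levels. If HA is necessary, she should tag matching full-length Orb2 and confirm, side by side, that it preserves any untagged difference in direction and rough magnitude. Until then, she can claim only that no difference was detectable with the fragment present.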